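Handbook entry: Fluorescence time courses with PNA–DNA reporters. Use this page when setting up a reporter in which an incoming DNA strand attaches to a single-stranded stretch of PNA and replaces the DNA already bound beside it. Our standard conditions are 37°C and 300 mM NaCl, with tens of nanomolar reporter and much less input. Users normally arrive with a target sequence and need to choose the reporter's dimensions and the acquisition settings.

The trace arises as input binds the overhang, or toehold, and exchanges base pairs with the resident DNA until that strand leaves. Breaking strong PNA–DNA pairs probably helps explain why this is much slower than all-DNA exchange.

1. Make the toehold ten bases long. The usual six-base plateau does not apply, and each base removed costs up to about twofold.
2. Trim the duplex if you must save length, provided it stays stable, because its length matters much less. Avoid purine-rich or self-complementary PNA, which can aggregate or fold.
3. Estimate the time to 90% signal as 2.3/(kR), where R is reporter concentration. Treat k = 10⁵ M⁻¹s⁻¹ as optimistic. At 50 nM, expect eight minutes, or 26 at 3 × 10⁴ M⁻¹s⁻¹.
4. Read every 15–30 seconds for at least an hour, and establish the endpoint independently, because slow traces can look finished.
5. Fit a pure-input trace to F(t) = F₀ + A[1 − exp(−k_obs·t)] and calculate k = k_obs/R. Reset your window accordingly, since these guide values cover few sequences.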